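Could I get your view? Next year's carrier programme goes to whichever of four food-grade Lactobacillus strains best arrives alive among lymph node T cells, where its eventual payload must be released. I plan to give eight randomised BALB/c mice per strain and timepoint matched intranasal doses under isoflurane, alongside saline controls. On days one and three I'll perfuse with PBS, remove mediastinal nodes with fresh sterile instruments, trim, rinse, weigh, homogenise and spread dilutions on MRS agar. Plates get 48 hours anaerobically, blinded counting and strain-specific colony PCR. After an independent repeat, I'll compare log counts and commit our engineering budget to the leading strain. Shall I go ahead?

The decision rests on how closely colonies from a whole node track live bacteria among its T cells. Several routes to a false count are already handled. Perfusion reduces blood carryover, while fresh instruments, trimming and rinsing limit contamination from heavily dosed airways. Saline controls and strain-specific PCR guard against resident lactobacilli. Isoflurane encourages delivery into the lungs, but that applies to every group and suits sampling mediastinal nodes.

Strains can differ in chain length and recovery on MRS, so a colony need not represent the same number of cells for each. That could affect a close contest, although it matters less if the differences are large.

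The more serious problem is that homogenisation erases location. Bacteria arriving freely in lymph tend to be caught in the subcapsular and medullary sinuses, whereas those carried by dendritic cells can reach the T cell zone, possibly being killed along the way. Any survivor gives the same colony, wherever it sat. You cannot assume that a constant fraction reaches T cells, because surface properties, aggregation and resistance to phagocyte killing vary among strains and influence those routes. A strain that survives well in sinus macrophages could win your comparison while delivering little where you need it. An independent repeat would reproduce that ranking without exposing the error.

I would keep the plating study, with one addition before committing the budget. In the repeat, reserve intact nodes for each strain and section them, staining for T cells and sinus boundaries alongside a bacterial probe and a validated viability indicator, such as a reporter induced after arrival. Ordinary staining alone would also count dead bacteria. Choose on viable bacteria within the T cell zone, supported by the colony counts. I am confident that plating alone cannot establish this, though whether the winner would change remains uncertain.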